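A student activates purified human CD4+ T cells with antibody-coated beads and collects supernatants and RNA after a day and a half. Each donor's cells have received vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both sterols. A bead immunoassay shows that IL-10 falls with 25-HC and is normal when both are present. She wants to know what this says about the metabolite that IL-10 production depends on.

Start with how the treatment acts. SREBP-2 drives genes for cholesterol uptake and synthesis, and 25-HC restrains its activation. Both cholesterol and pathway intermediates may therefore decline, and either loss might lower IL-10.

Adding cholesterol separates these possibilities only if it replaces the product while leaving the pathway repressed. However, soluble cholesterol can also restore SREBP-2 target expression under 25-HC, for unknown reasons. Replacement and cancellation predict the same cytokine result, so even perfect rescue cannot distinguish them. They differ in the rescued cells' transcripts, which is why that measurement comes first.

1. Amplify LDLR, HMGCS1, FDFT1, DHCR7 and a stable reference from all four conditions. Product roughly doubles each cycle, so starting abundance is proportional to 2^(−Ct). Dividing target by reference gives 2^(−ΔCt), where ΔCt = target Ct − reference Ct.

2. Remove donor baselines by calculating R = 2^(−ΔCt) for the treatment / 2^(−ΔCt) for the same donor's vehicle. Confirm that 25-HC pushes R below 1, and use cholesterol alone to see the supplement's own effect.

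3. Read R with both sterols present. If it stays low, IL-10 has returned despite repression, favouring bypass. If it approaches 1, the premise has failed, and supply, renewed synthesis and 25-HC neutralisation remain indistinguishable.

4. Obtain a separate block by varying atorvastatin around 5 µM, with and without 250 µM mevalonate. Mevalonate enters just beyond the inhibited enzyme, so reversal supports a requirement for pathway activity.

5. Because mevalonate feeds several branches, test whether prenyltransferase inhibitors imitate statin and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol overcomes it.

6. Because none of this measures depletion, quantify cellular cholesterol, remembering that totals can conceal local changes.

If R and IL-10 recover together, she can conclude that cholesterol opposed 25-HC and that IL-10 followed biosynthetic gene expression. R describes RNA abundance, so any statement about synthesis rates needs isotope tracing.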